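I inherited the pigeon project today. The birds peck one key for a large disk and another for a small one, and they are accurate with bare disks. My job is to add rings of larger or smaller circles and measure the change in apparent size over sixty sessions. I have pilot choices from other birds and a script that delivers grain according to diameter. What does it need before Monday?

Running it unchanged, I would report too weak an illusion, because grain would teach the birds to correct for it. Withholding grain on doubtful sizes won't help, since the remaining mistakes are still one-sided.

So I'll mix in bare disks and refit all choice curves together after each response, with pilot-based priors. Each midpoint's displacement will be a shared key preference plus that ring's perceptual shift, which is zero for bare disks. I'll move the rewarded size cutoff by the perceptual shift alone. This approach has little validation, so I'll try it on simulated learners first.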